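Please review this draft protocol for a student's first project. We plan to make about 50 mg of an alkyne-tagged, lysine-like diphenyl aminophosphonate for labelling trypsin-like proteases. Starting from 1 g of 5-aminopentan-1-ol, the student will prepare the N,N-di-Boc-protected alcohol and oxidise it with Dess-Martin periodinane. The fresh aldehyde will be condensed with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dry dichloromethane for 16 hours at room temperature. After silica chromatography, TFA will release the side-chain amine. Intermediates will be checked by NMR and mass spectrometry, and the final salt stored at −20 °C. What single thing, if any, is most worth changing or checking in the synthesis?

Scale doesn't worry me. One gram of aminopentanol is nearly 10 mmol, and 50 mg of the salt is about 0.09 mmol, so a 1% overall yield would do. The terminal alkyne should survive copper(II) without base, and diphenyl phosphonates ordinarily tolerate silica and TFA. Storage as a cold salt also keeps the amine from attacking phosphorus.

I look harder at the condensation. The familiar route to this lysine analogue uses a phthalimide, which keeps the side-chain nitrogen fully blocked throughout. That matters because a 5-aminopentanal with even a carbamate NH closes readily to a six-membered hemiaminal. Di-Boc protection removes that NH too, so the oxidation should be fine, but does it stay intact afterwards? The second Boc is much more labile than an ordinary one, and mild Lewis acids are a standard way to remove it. As I recall, the copper method tolerates Boc groups, but that need not extend to this one over 16 hours, with water being generated and traces of triflic acid possible.

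The outcome then depends on timing. Losing one Boc after the phosphonate forms is harmless, since TFA follows anyway. Losing it earlier lets the aldehyde cyclise, giving an enecarbamate or a piperidine-2-phosphonate with neither the alkyne nor the lysine side chain. NMR and mass spectrometry would reveal that, but only after the batch was spent. I can't predict which reaction wins. Switching to phthalimide would avoid the competition, but brings hydrazine into contact with the phenyl esters, so I wouldn't change routes on suspicion alone.

The risk worth checking is therefore premature Boc loss and ring closure under copper triflate. I would have the student oxidise a small portion and run the exact condensation on about 0.1 mmol, examining the crude by phosphorus NMR and LC-MS. If the alkyne-bearing, open-chain product dominates, with either one Boc or two, the rest can follow as written.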